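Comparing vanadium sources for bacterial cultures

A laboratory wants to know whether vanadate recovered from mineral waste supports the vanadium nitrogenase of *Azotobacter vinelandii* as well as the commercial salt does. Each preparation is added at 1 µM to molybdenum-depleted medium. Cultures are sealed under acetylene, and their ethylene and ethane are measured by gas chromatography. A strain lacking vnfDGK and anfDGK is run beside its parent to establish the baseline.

The gases in each vial come from every active nitrogenase in the cells. Deleting vnfDGK and anfDGK leaves vanadium cofactor synthesis in place, and the mutant accumulates NifDK, the protein that normally uses molybdenum. This protein plausibly accepts the vanadium cofactor, FeV-co. The intended baseline strain can therefore match its parent in both ethylene output and ethane/ethylene ratio, about 0.6%. Subtracting it could make a good vanadium source look useless, and ethane cannot tell you which protein is working.

Arrange the comparison as follows.

1. Strip trace Mo from the medium with Mo-starved cells for an hour, then centrifuge, filter and store in polypropylene.
2. Passage strains at least three times with ammonium and no added Mo. Wash and derepress for about eight hours.
3. Take background from cell-free vials.
4. Compare the sources in a ΔnifDK strain, confirming VnfK and VnfG by immunoblot.
5. Measure cellular Mo by ICP-MS, since either preparation could introduce it.

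Evidence for the mutant's behavior is limited, and FeV-co insertion is inferred. Testing it requires vanadium-free cultures and analysis of purified NifDK.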